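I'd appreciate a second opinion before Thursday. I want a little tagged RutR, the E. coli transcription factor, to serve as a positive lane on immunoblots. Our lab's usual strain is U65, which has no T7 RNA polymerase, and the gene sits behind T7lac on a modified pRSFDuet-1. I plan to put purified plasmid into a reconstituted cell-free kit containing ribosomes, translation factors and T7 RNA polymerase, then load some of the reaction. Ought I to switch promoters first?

The band in a cell-free lane arises when the kit's polymerase transcribes your template and its ribosomes translate the message. What matters is therefore whether the enzyme in the tube recognizes the promoter on the DNA.

Your concern belongs to experiments in living cells that lack T7 polymerase. In U65 itself, a modified pRSFDuet-1 makes more than the native amount of RutR, with the level depending on IPTG. Anyone planning to express it in those cells should blot a dose series before paying for new clones.

Your reaction comes with T7 polymerase, and no U65 cells take part in it. The promoter will be used just as its designers intended, whatever accounts for the expression in that strain.

Prepare clean, RNase-free plasmid and add the amount the kit specifies, following its directions for T7lac templates. Set up the customary reaction without DNA alongside it. Incubate for the recommended time, mix with sample buffer, and freeze small portions for your blots. Leave the promoter alone and go ahead on Thursday.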